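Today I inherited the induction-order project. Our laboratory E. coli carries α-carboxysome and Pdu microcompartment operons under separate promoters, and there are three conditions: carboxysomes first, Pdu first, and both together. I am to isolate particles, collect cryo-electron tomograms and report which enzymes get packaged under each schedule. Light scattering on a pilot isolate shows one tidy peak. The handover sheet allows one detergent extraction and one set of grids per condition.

I should halve every culture before breaking the cells and make two standard preparations per schedule. Tomography can only show what reaches the grid, and either isolation may leave an entire population behind. That tidy peak is no reassurance, since the two types are about the same size.

One half gets the carboxysome protocol: sonication with CelLytic B, clarification, pelleting at 47,000 × g and a 10–50% sucrose gradient. The other gets the Pdu protocol: gentle B-PER II and lysozyme lysis in high salt, clarification and pelleting at 20,000 × g. Merging them would save grids, but nobody knows why they select, so I could not trust a compromise.

That makes six samples, each needing Rubisco and diol dehydratase assays plus blots for both shell families. I will save lysates and side fractions to track any absent activity.

I also need single-operon strains processed both ways, because I am extrapolating from Salmonella. Particles holding both cargoes might escape my isolations, so I will add two-colour imaging of whole cells.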